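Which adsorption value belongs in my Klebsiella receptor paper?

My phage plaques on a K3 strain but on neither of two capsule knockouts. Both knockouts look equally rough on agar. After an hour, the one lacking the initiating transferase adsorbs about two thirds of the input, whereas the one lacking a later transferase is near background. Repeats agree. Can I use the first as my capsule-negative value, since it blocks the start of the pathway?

Report both, because their disagreement is your most useful clue. Neither pathway position nor colony texture proves that all polymer is gone. Even mutants lacking an initiator such as WcaJ sometimes keep high-molecular-weight polysaccharide and take up most phage given an hour.

Make hot phenol and water extracts from roughly 10⁹ CFU of each knockout and the wild type. Clear away protein, nucleic acids and lipopolysaccharide (LPS), then stain a 12% SDS-PAGE gel with alcian blue. Silver-stain LPS separately. Repeat the binding assay with equal cell densities, adding a 10-minute point and a cell-free control for each time. Finish wild-type sampling before new phage are released.

Does only the strong binder show material near the top of the gel, with adsorption increasing over time? Then residual polysaccharide is the main suspect. If the weak binder still has its LPS and candidate receptor proteins, those alone probably cannot account for attachment.

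Not every lab sees this, and the dye is not capsule-specific, so probe your own extracts with K3 antiserum before settling the wording.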